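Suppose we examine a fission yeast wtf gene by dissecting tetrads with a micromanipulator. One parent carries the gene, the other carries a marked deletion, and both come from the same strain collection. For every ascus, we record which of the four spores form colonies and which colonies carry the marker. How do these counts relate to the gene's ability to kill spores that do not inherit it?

Equating the loss of deletion spores with killing strength can make a strong driver look weak or inert. It assumes that nothing else protects those spores, yet gene conversion in an earlier cross can give a paralog an antidote matching the driver's poison.

Begin with N tetrads, ignoring background death. They contain 2N driver spores, which protect themselves, and 2N deletion spores.

Let p be the fraction of deletion spores that inherit a fully effective suppressor, which protects only its carriers. Let k be the fraction of unprotected spores killed. Then 2Nk(1 − p) spores die, leaving 4N − 2Nk(1 − p) survivors. Dividing the 2N driver spores by this total gives transmission:

T = 1/[2 − k(1 − p)].

Now let r be the recombination fraction between the loci. A suppressor from the driver parent reaches deletion spores only by recombination, so p = r. One from the deletion parent gives p = 1 − r. If both parents carry it, p = 1 and T is one half for every k. With complete killing and one unlinked suppressor, T is only two thirds.

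Thus T reveals only the product k(1 − p), and more dissection cannot expose a suppressor that both parents share. We must investigate p before mating.

1. Rank paralogs by protein similarity to the poison, favoring antidote-only genes and including imperfect matches.
2. Amplify the candidates and target locus from both actual parents with unique flanking primers, and Sanger-sequence them in full.
3. Align each to the reference, the other parent and the driver. Inspect last exons, repeat counts and C termini.
4. Use verified stocks or delete suspects in both parents. With p = 0, rearrangement gives k = 2 − 1/T.
5. Cross with the suspect present. Estimate r from driver-bearing spores only, since killing distorts the rest, and compare T with the prediction. In a double heterozygote, spores lacking both genes should be depleted.

That genetic check matters because similarity does not guarantee protection, and only one such conversion has been traced in the laboratory. This screen will not find suppressors unrelated to wtf genes.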